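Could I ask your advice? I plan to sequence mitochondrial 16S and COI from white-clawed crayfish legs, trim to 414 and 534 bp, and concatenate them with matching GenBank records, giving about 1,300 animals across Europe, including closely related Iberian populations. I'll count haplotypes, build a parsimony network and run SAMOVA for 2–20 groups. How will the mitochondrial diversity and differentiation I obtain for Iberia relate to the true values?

The starting point is how much variation the alignment can see. The two trimmed fragments total 948 bp, roughly 6% of a mitochondrial genome of about 16 kb, and 414 of those bases come from the relatively conserved 16S gene. Animals that differ only outside this window receive the same haplotype. Trimming can merge haplotypes but can never separate them.

The size of that loss depends on relatedness. Deep European lineages differing by several percent will show dozens of substitutions and separate easily. For closely related Iberian animals, the position is different. As a rough illustration, two genomes differing at five randomly placed sites have about a 74% chance of looking identical in this window, and with ten differences the chance is still about 55%. Merging would become rare only at around fifty differences. It is therefore likely to be substantial in Iberia, and sampling 1,300 animals cannot recover sites that were never compared.

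The loss carries into the analyses. Local lineages will collapse into a common central haplotype, making the network simpler and some variable populations appear monomorphic. SAMOVA cannot distinguish populations whose diagnostic mutations were excluded, whichever number of groups is tried, and a Europe-wide run will mainly reflect the deep splits.

The Iberian haplotype count and haplotype diversity will therefore be underestimates, probably considerable ones, and real geographic structure is likely to be partly hidden. Nucleotide diversity per site is not automatically lowered, although it will be imprecise and specific to these regions. Fixation indices are not strict lower bounds either, since they depend on variation both within and between populations. The 948 bp alignment suits the European overview, but apparent Iberian uniformity should not be taken at face value. Keeping the untrimmed reads, sequencing longer regions or whole mitogenomes in a geographically spread subset, and analysing Iberia separately would show how much was missed.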